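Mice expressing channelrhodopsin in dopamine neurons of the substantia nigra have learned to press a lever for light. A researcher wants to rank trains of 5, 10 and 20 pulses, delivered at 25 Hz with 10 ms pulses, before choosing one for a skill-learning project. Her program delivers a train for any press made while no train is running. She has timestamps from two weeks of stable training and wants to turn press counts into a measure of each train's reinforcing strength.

Consider how a count arises. Suppose, as a simple model, that a train leaves a drive to press, v(t), which fades with time t after offset. The mouse cannot exceed a motor limit M. If the lever re-arms after a lockout L, then roughly

rate = min[M, v(L)].

At L = 0, even a modest train may push v above M, so unequal trains all yield M. At large L, every drive has faded and all yield floor rates. Differences appear in between, where only stronger trains carry responding across the gap. In mice working for VTA stimulation, that gap can be about 1 s, while 3 s can suppress pressing for every train. The procedure follows.

1. Once rates are stable, remove training cues, which supply drive of their own.
2. Impose a 1 s lockout from train offset. Log presses during trains and lockouts separately, and reward neither.
3. Bracket this value with 10-minute blocks at 0, 1, 3, 10 and 0 s, using one train per session. Final recovery argues against fatigue.
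4. Square-root transform presses from each block's last five minutes, and test the within-subject interaction of train length and lockout. Trains earned are less sensitive because the schedule caps them.
5. Lengthen L slightly if everything stays near baseline, and shorten it if everything collapses.
6. Calculate duration as D = (pulses − 1)/frequency + pulse width, in seconds. Five minutes permits about 300/(D + L) trains, so shorter trains are more available and scarcity cannot explain their lower rates. Confirm that any long-train advantage survives excluding presses during stimulation.

The model is only a guide, and labs' results are mixed. Gradually trained rats can keep pressing on 20 s intervals, so find L for your nigral preparation by piloting. Try random ratios of 5–10 too, although their support concerns frequency in rats rather than duration.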